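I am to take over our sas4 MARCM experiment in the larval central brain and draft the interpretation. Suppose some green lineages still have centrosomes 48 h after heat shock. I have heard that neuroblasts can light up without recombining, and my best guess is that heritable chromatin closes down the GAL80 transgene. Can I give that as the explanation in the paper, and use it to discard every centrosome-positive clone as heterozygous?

No to both. What I can say is that green neuroblast lineages commonly appear in this tissue without FLP, mostly because an intact tub-GAL80 stops being expressed. Nearly all stay labeled as they divide and produce labeled daughters. That persistence makes chromatin an attractive idea, but it doesn't identify a mechanism, and the cause remains unsettled.

The discarding is a separate leap. With a standard FRT82B tub-GAL80 stock and 1 h at 37°C, I should expect centrosomes in roughly a fifth of labeled clones two days later. They are probably heterozygous, yet some could be real mutants holding on to Sas4 protein or an old centriole. Sorting them by centrosomes would also use my phenotype to define my genotype.

So genotyping gets most of my effort. I'll stain for Sas4 to flag suspects. Since leftover protein is precisely the worry, I'll first try a GAL4-independent marker distal to the FRT on the GAL80 arm. Recombinant mutant clones lose it, whereas lineages that merely stopped making GAL80 keep it.

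Next comes dosage. I'll use one GAL4 and two tub-GAL80 copies, both beyond the FRT on the same arm so that they leave together. In reporter lines, extra GAL4 raises background and extra GAL80 cuts it, sometimes incompletely, so I still need to measure mine.

For that I'll count central brain neuroblast clones in about 20 lobes from unshocked larvae and about 20 from shocked siblings, with age, food and rearing temperature matched. If the unshocked ones often have clones, I'll also count shocked larvae lacking FLP. I won't just subtract the unshocked number, because leaky FLP can generate true recombinants.

My draft will say, "Neuroblasts can cease expressing intact tub-GAL80 by an undetermined mechanism, possibly an inherited chromatin state." I'll include or exclude each clone by its verified genotype, and only then score centrosomes.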